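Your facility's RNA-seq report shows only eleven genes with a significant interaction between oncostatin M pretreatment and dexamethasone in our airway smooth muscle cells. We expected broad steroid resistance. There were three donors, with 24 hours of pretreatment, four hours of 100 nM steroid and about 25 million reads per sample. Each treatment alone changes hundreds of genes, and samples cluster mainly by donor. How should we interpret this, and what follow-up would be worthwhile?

Eleven hits do not rule out broad resistance, because three donors give little power to detect interactions. An interaction is a difference between differences, with roughly twice the variance of a simple comparison. Your depth is adequate, and clustering by donor is normal for primary cells.

First, confirm that the model includes donor alongside both treatments and their interaction. Then select dexamethasone-responsive genes, ideally from an independent airway smooth muscle dataset such as GEO GSE52778, and plot their log fold changes with oncostatin M against those without, for each donor. A slope consistently below one suggests broad blunting, although noise also flattens ordinary regression, so use Deming regression. A slope near one with a few outliers favors selective effects. Examine induced and repressed genes separately, and run gene set enrichment on the ranked interaction statistics.

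Also check whether oncostatin M stayed in the medium during the steroid treatment. A cytokine may need both prior exposure and ongoing signaling to reduce nuclear glucocorticoid receptor, so washout could hide resistance. That applies to IL-1β in lung epithelial cells but is uncertain in your system, so if you removed it, compare washout with continuous exposure.

Next, I would run a dexamethasone dose response from 0.1 to 1,000 nM, with and without oncostatin M present throughout, in about six donors. Since 100 nM is nearly saturating, it could conceal reduced potency. Measure FKBP5, TSC22D3, DUSP1 and your best hits by qPCR, plus suppression of IL-1β-induced CXCL8 secretion, as resistance may affect only inflammatory outputs.

If the curves overlap, oncostatin M may simply drive a steroid-insensitive program while leaving receptor signaling intact. If they separate, sequence more donors at a submaximal dose.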